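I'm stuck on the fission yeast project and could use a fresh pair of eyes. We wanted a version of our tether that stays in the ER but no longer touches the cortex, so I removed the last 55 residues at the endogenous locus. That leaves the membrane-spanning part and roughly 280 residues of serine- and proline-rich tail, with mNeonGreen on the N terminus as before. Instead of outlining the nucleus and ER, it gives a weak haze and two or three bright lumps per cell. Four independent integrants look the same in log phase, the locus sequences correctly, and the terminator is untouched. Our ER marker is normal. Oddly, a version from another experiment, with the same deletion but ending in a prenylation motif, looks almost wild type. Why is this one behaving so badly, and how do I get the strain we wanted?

My best bet is that the long tail clumps once its far end is no longer held against a membrane. Prenylation would rescue it by restoring that anchor. Budding yeast Ist2 can behave this way even at native expression, but it doesn't hold for every tether or condition, so check it in yours.

The other good candidate is that the cut created a C-terminal degron, which prenylation would hide. The haze would be released mNeonGreen, and the lumps would be protein awaiting disposal or inside vacuoles. Look at your last five to ten residues, particularly for a hydrophobic stretch, although an innocent-looking end doesn't exclude this. Four matching integrants and a normal ER marker make a clonal accident or general ER collapse unlikely, so picking more isolates probably won't help.

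Start with a blot of the full-length, truncated and prenylated strains, using TCA extracts and an mNeonGreen antibody. Avoid boiling, which can aggregate membrane proteins. Loss of the intact band, especially with free fluorophore, supports degradation, while plenty of intact protein favours clustering. Image with FM4-64 and your ER marker as well. Lumps inside vacuoles indicate disposal, whereas lumps on the ER fit clustering or stalled turnover.

Meanwhile, build versions with the tail shortened substantially or replaced with a short soluble linker, bearing in mind that you may lose binding sites. If the aim is to move a partner to the general ER, try grafting just its binding region onto a well-behaved ER protein, with a spacer of roughly 40 residues. That design is untested, so pilot a few and check recruitment separately.

To test for a degron, cap the same deletion with a short linker and a hydrophilic tag such as FLAG, and try two versions with the endpoint shifted 10 to 20 residues, ending in polar sequence. If capping restores the ER pattern, the end was the problem and you probably have your strain. You could also keep the native end and neutralise the membrane-binding residues within the last 55, but that still frees the tail and may clump too. I wouldn't use the prenylated strain, since it may well still tether.

Expect even a successful mutant to show peripheral signal, because other tethers, notably Scs2 and Scs22, keep ER at the cortex. Look for a clear nuclear ring, and score its cortical to nuclear envelope ratio against your ER marker.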